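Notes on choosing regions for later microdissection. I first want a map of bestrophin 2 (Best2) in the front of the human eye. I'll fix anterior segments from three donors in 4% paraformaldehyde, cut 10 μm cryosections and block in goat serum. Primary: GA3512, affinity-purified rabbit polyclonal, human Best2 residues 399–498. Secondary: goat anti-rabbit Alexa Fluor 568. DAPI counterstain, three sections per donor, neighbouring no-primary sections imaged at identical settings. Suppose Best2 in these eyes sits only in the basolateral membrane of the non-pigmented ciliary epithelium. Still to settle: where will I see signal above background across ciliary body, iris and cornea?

I'll start with what else the primary could bind. Best1 and Best3 are the obvious candidates, but bestrophins are conserved mainly in roughly their first 360 residues. Residues 399–498 lie in the divergent cytoplasmic tail, so an affinity-purified antibody is unlikely to cross-react enough to create a false region.

What about the handling? Paraformaldehyde can mask epitopes, but a polyclonal against 100 residues should retain several. Freezing can tear the epithelium, which I would see, while sectioning helpfully opens cells and exposes the tail. Fixation also adds autofluorescence to that of collagen and lipofuscin, and the secondary might stick to stroma, but my no-primary neighbours share all of this. Goat serum gives an anti-rabbit secondary essentially nothing to bind, and DAPI stays out of the 568 channel. Melanin absorbs light in the iris and pigmented epithelium, but should barely dim the adjacent unpigmented layer in thin sections.

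So I expect signal above background only in the non-pigmented ciliary epithelium, along its lateral borders and the basal surface facing the posterior chamber. Pigmented epithelium, ciliary stroma and muscle, iris and cornea should match their controls, and I can choose dissection regions from that map.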